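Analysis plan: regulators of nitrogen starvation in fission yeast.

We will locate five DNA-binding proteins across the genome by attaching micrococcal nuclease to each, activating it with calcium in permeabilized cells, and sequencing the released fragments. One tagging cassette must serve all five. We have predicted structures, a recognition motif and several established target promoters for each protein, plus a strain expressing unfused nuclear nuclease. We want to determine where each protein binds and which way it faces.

**Constructs.** The cassette will place about 33 mostly hydrophilic residues, including 3×FLAG, between protein and nuclease. A shorter tether need not sharpen cuts and can eliminate them, probably through insufficient reach. We will seek directionality by tagging the terminus predicted to lie nearest DNA. This default rests on a few budding yeast proteins, so we will first check each fusion for expression and enrichment at established targets over random regions. Expressed but inactive fusions will receive longer linkers.

**Signal.** Sites and orientation will come from 30-second digests. Fragment-end counts will be multiplied by genome size divided by mapped fragments, and the identically scaled unfused control will be subtracted.

**Orientation.** We will align strong motifs (p < 0.001) by strand and average ends per base over 100 bp. One-sided cleavage will indicate orientation. Symmetry will count as inconclusive and prompt tagging of the opposite end.

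**Late peaks.** Poor-motif peaks from optional 20-minute digests will require independent validation, because they might be nonspecific cuts near real sites that survive control subtraction.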